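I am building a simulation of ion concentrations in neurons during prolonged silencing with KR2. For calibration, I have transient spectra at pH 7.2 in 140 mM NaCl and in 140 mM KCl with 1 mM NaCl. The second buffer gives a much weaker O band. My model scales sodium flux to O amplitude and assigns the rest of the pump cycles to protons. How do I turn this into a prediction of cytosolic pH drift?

Those spectra do not supply a proton flux, so your model could predict a drift that never happens.

Start with the weak band you have credited to sodium. KR2 transports potassium weakly at cytosolic concentrations, and 1 mM sodium alone yields almost no O at neutral pH. Record another spectrum with 1 mM NaCl and 140 mM N-methyl-D-glucamine chloride, whose cation is not transported, matching pH and ionic strength. Whatever the KCl sample shows above that baseline is probably due to potassium.

Next, stop converting lost O into protons. O amplitude can shift, for example with pH, while current kinetics barely move. Calibrate fluxes from whole-cell currents with these cations in the pipette. Then vary pipette pH from 6 to 9 at low sodium, using a known proton pump as a positive control. An unchanged stationary current gives no support for your proton term, although it cannot exclude transport with very high affinity.

The literature is mixed on this selectivity, so titrate potassium at fixed sodium yourself before adding a potassium term.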